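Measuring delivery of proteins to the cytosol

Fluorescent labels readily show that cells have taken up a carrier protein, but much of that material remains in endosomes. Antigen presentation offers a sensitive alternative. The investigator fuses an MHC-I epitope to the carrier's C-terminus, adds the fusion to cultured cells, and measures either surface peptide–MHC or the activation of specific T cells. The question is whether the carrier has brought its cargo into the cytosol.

The answer depends on where the fusion ends. Stopping at the epitope's last residue allows it to load MHC-I directly from the medium, mimicking delivery. Instead, place it between about 15 native residues upstream and 13–16 downstream, making a proteasomal cut necessary. Tails shorter than seven residues block surface loading but also prevent presentation after uptake. These lengths are established for only one epitope and platform, so compare several. Adopt the strongest construct that is negative after 3 hours at 4 °C and positive after 18 hours at 37 °C, then verify that TAP knockout substantially reduces its signal.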